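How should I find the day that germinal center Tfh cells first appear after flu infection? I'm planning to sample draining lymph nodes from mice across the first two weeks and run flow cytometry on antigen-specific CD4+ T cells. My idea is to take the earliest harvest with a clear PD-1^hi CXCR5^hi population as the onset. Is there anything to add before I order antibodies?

Order anti-Bcl6, and reagents to show that germinal centers (GCs) are actually there. Your gate is already occupied around days 6–7, ahead of any GC, by cells with only middling Bcl6. The same gate is much brighter for Bcl6 once GCs mature, so your rule would give a premature onset and merge two stages. Not every lab gets this result, so compare that early window with day 14 yourself.

At both times, count GC B cells and look for GL7+ IgD-negative patches in sections. Using identical settings and gates, measure Bcl6 mean fluorescence intensity in naive cells and in the CXCR5-negative, intermediate and high subsets of antigen-specific CD44^hi cells. Percent positive can miss the difference. Subtract the naive value from the high and intermediate values, then divide the first by the second. A result around 1 says the high gate is still intermediate. Show raw intensities too, as there is no validated threshold.

Keep your rule if the gate fills only after GCs form. Should early cells already match day 14 for Bcl6, take onset from the B cell counts and histology. Should they be intermediate, place onset where Bcl6 has risen and GCs are demonstrable.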